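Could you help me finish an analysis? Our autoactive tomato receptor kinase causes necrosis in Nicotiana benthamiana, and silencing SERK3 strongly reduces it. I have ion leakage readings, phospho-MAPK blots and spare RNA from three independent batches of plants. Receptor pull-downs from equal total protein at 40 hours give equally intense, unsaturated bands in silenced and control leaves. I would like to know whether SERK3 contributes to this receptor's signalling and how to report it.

You can analyse this as an ordinary knockdown experiment. Such comparisons become ambiguous when removing a co-receptor also depletes the receptor, as happens with SOBIR1, because less receptor could by itself give less response. Your pull-downs show equal receptor amounts, so that explanation is excluded and you can compare the plants directly.

1. Confirm the knockdown by RT-qPCR on your spare RNA. Use primers outside the silencing fragment and stable reference genes. Measure the closest SERK relatives as well, since they may have been silenced too.
2. Express ion leakage as a percentage of total conductivity if you recorded totals after boiling the discs. Otherwise, compare readings taken with the same disc number, water volume and incubation time. Average the readings within each plant so that plants are your replicates.
3. Quantify the phospho-MAPK bands on unsaturated exposures. Divide each by its loading control, then express it relative to the control plants from the same batch and blot.
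4. Compare silenced and control plants for each readout, including batch as a blocking factor. Plot the individual values and give the size of the difference with its confidence interval.
5. Put the receptor blot and its quantification beside those plots, and state the harvest time and equal protein input. Readers can then see that the response changed while the amount of receptor stayed constant.

If the knockdown is confirmed and both readouts fall, report that SERK3 is needed for full signalling by this autoactive receptor. If related transcripts also fall, attribute the effect to SERK3 and its co-silenced relatives. Keep the claim to the overexpressed receptor in this host, since these data do not show that the proteins bind or which phosphorylates which. You do not need to rebuild the experiment around dominant-negative variants to answer your question.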